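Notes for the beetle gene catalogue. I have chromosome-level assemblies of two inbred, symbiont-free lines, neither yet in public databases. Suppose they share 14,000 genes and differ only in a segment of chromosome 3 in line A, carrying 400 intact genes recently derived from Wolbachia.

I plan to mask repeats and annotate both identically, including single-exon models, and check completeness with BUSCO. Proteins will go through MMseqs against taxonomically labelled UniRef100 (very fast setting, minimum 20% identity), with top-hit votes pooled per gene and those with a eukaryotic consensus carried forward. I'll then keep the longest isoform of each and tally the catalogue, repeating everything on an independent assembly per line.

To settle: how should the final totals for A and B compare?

Let's follow one of the 400 genes through the pipeline and see what each step does to it. The lines are symbiont-free and the segment sits in chromosome 3, so we start with a real beetle gene whose sequence still looks bacterial.

First we mask repeats and annotate. Masking could remove transposases or duplicated genes, and a beetle-trained predictor could miss some bacterial-style models. But these genes are intact and we allow single-exon models, so most should survive. BUSCO removes nothing, though it only checks conserved host genes and will look equally good with or without the segment.

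Next we search UniRef100. The fast setting and 20% floor matter little, because a recently transferred protein has nearly identical matches that are easy to find. Those matches are Wolbachia proteins, and our own assemblies aren't in the database to supply a beetle label. Pooling votes per gene just combines the same bacterial answer, without using the gene's chromosomal position. When we keep only eukaryotic consensus calls, we discard our gene exactly as we would a contaminant.

Could insect-labelled entries rescue it? Other insect assemblies contain Wolbachia insertions or contamination, so some top hits may carry a eukaryotic label. To preserve the difference, however, those would have to win for most of the 400, which is unlikely given how well Wolbachia itself is represented. Choosing the longest isoform then changes no gene counts, and the independent assemblies pass through the same filter and reproduce the same loss.

So we should expect nearly equal totals, about 14,000 each, with at most a small excess in A, even though the true counts are 14,400 and 14,000. To recover the difference, we should tally before filtering, map the rejected genes, and retain bacterial-looking ones whose integration is supported by reads spanning the junctions and host-like coverage. They should appear as a block on chromosome 3 of A.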